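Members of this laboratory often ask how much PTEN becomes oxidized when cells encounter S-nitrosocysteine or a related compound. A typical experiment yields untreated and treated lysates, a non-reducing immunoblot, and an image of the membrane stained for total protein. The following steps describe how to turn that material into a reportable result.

1. Measure the reduced band against the protein stain. Oxidation can hide PTEN from an antibody, shrinking the summed bands and biasing oxidized/(oxidized + reduced) downward.
2. Express the result as percent lost, 100 × (1 − treated/untreated), which requires no oxidized band.
3. Compare vehicle, DTT and ascorbate portions of each lysate, because fading could also mean degradation. A band rescued only by DTT suggests a disulfide, provided the ascorbate reduces a known S-nitrosothiol.
4. Check every antibody and oxidant pairing this way, because it is unknown how widely the detection problem occurs.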